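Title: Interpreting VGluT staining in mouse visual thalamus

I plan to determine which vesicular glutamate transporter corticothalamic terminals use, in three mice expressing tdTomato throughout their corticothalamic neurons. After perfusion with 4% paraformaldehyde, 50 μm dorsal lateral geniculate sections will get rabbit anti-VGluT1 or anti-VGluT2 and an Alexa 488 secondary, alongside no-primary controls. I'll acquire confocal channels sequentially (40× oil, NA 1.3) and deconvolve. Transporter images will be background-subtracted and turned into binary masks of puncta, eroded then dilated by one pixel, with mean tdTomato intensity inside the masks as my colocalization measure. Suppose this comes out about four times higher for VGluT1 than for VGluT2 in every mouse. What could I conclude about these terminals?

Your measure responds to any tdTomato light within a transporter mask, including light from neighbouring axons and boutons. Corticothalamic fibres are dense in the geniculate and their terminals are near the axial resolution limit, so some chance overlap is certain. However, if these terminals contained neither transporter, both masks would sample the surrounding red neuropil and give broadly similar means. More numerous VGluT1 puncta would not raise the value, because you average over mask area.

Size could bias the comparison, since large VGluT2 retinal boutons exclude red fibres, while small puncta admit more light from their neighbours. To explain the whole result, though, unlabelled VGluT1 puncta would have to collect four times as much stray light despite high-aperture optics and deconvolution. This probably affects the exact ratio, but is unlikely to create it. Shifting each mask a few micrometres within the neuropil gives you a baseline: true VGluT1 colocalization should drop, while the VGluT2 value should stay level or rise. Bleed-through is also an unlikely explanation, given sequential acquisition and no-primary controls that would expose tdTomato in the green channel.

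You could reasonably conclude that corticothalamic terminals in this nucleus predominantly use VGluT1, consistent with their cortical origin and with VGluT2 marking mainly retinal input. The fourfold figure is not a ratio of transporter amounts. The residual signal in VGluT2 masks is expected from adjacent fibres, so it neither demonstrates nor excludes a little coexpression.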